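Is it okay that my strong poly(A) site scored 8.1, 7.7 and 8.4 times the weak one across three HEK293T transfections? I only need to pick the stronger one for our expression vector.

Yes, that's fine, and you should use the strong site. Three transfections giving 7.7 to 8.4 average about 8.1-fold with only around 4% variation, which is good agreement for transient transfection. The gap between the sites is far larger than the scatter, so more replicates wouldn't change your choice.

When you move it into the expression vector, carry over the whole fragment you tested, including the GU-rich or U-rich region downstream of the cleavage site, because the hexamer alone doesn't determine strength. Sequence the finished plasmid and go ahead with your usual expression test. Protein yield may not differ by the same eightfold, since it also depends on the promoter and coding sequence.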